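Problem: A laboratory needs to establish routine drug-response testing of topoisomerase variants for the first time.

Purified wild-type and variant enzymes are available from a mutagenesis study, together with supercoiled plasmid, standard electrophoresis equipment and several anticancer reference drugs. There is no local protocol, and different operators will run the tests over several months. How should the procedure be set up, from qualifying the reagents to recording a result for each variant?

I'd use plasmid cleavage as the main test for poisons and relaxation to qualify enzymes and test catalytic inhibitors, since inhibition alone can miss resistance.

Qualify one large plasmid batch as at least 90% supercoiled. Check enzyme purity by SDS-PAGE, titrate activity in twofold steps, and store single-use aliquots at −80°C. Aliquot drugs in DMSO, using camptothecin for TOP1 and etoposide for TOP2.

Start with 250 ng plasmid in 20 µL for 30 minutes at 37°C, in Tris pH 7.5 with 100 mM KCl and 5 to 10 mM MgCl2, adding 1 mM ATP for TOP2. For relaxation, use just enough enzyme to finish the reaction and stain after running. Cleavage usually needs severalfold more enzyme, matched across variants. Test eight concentrations spanning 0.01 to 100 µM at constant DMSO, stop with 1% SDS, digest with proteinase K, and run 1% agarose containing 0.5 µg/mL ethidium bromide. Quantify nicked DNA for TOP1 and linear for TOP2 as a percentage of input, without scaling curves to their own maxima.

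Include DNA-only, drug-free and wild-type controls on every gel. Have each operator run wild type three times to set acceptance limits, then fix the protocol.

For each variant, record specific activity, baseline cleavage, maximum cleavage above that baseline and EC50 relative to wild type over three days, with lots, operator and raw images. Call a variant sensitive to a poison only if both maximum and EC50 are preserved, since one that traps little DNA can still have a normal EC50. There is no validated cutoff, so report modest losses as partial responses. Report flat curves as "EC50 not determinable", and overlap old and new reagent lots before switching.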